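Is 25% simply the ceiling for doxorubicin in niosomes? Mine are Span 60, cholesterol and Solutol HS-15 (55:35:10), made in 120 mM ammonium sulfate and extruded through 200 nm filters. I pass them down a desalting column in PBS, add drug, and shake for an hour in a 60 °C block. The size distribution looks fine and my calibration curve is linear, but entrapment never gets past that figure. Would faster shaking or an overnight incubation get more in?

You can reasonably aim for 55–70%, but neither idea is likely to get you there. Agitation adds nothing, and a long wait lets the gradient run down.

The block and the PBS are what need changing. This membrane is already permeable to doxorubicin on the bench, and warming it apparently lets the gradient escape. Once the heat is off, pH 9 Tris gives around twice the entrapment of PBS. The likely explanation is that doxorubicin, with a pKa near 8.2, is then mostly in its membrane-crossing form.

Keep your composition and your 120 mM ammonium sulfate, and finish all sonication and extrusion before the drug goes in. Equilibrate the column with 0.1 M Tris, pH 9.0, and run the vesicles through just before you need them. Combine 900 µL with 100 µL of doxorubicin at 1 mg/mL in saline, starting near ten times as much membrane as drug by mass. Put the tube in a dark drawer at room temperature. Withdraw portions after 15, 30 and 60 minutes to find your best stopping time.

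At each time, save some unspun suspension and immediately pellet the rest at 4 °C. Give the unspun sample and supernatant the same dilution in 1:1 isopropanol and Tris. Measure both at 482 nm using standards in that solvent, then calculate entrapment (%) as 100 × (1 − supernatant concentration/unspun concentration). Clear the remaining free drug before using the batch.

Three checks make that number interpretable. Vesicles with Tris on both sides reveal uptake without a gradient, which can be half or more of your result. A spun drug-only tube reveals precipitation. Total drug measured at the start and finish helps reveal alkaline degradation.

This recipe is not thoroughly optimized, and the roles of pH and buffer identity remain unseparated, so run your old conditions alongside it once.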